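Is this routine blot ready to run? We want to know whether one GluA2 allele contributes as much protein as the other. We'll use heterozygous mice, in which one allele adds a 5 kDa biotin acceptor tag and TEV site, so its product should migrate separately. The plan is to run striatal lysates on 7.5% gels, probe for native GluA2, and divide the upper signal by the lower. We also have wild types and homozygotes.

Best answer: Not yet. The modification that lets you distinguish the two products is also assumed to have no effect on their measurement. Any marker that changes detection will bias such a ratio, and sharing a lane offers no protection.

This tag can turn GluA2 into a smeared doublet that gives too little signal for the amount present. Partial tag degradation probably accounts for the lower band, but the overall cause is unknown. You could conclude that the tagged allele underperforms when it is perfectly productive.

The fix is to compare after cleavage. In heterozygotes, that would merge your two products, so use the homozygotes and wild types to test each allele's output. Prepare unheated lysates without SDS or cysteine-alkylating inhibitors, and incubate half of each with TEV and half without. Adjust the digest until the knock-in receptor is a single band with no tag signal, then run the four conditions side by side. Calculate mean knock-in over mean wild-type signal, normalized to loading. A cleaved ratio near one supports equal output in homozygotes. If the mock ratio is lower, the tagged form is being under-detected, and you shouldn't report the heterozygote band ratio as allele contributions.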